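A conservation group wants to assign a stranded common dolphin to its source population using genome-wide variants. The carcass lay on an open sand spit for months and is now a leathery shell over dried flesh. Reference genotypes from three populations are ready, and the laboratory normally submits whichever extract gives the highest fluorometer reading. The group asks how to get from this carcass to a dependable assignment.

The sampling plan follows from what happens to DNA between death and measurement.

1. Assignment needs reliable genotypes, which need enough dolphin DNA fragments long enough to make a library.

2. A fluorometer reports mass per volume. Cutting one molecule into a hundred pieces leaves its mass essentially unchanged, so the highest reading need not mark the longest DNA.

3. Skin is rich in cells and usually gives the most and purest DNA. Ranking by concentration therefore tends to select skin, whatever its condition.

4. Months of sunlight and weather probably break the DNA at the surface. Muscle is covered, and drying slows its decay. A mummified body can thus hold its longest DNA in muscle, whereas a wet, badly rotted one is fragmented throughout. It follows that you should cut deep muscle, such as that below and behind the dorsal fin. The gain from depth itself is reasoned rather than demonstrated.

5. Storage must keep what survived. Such muscle tends to stay more intact frozen than in ethanol at room temperature, so bag it without liquid and hold it at −20 °C. Weathered skin does better in 96% ethanol, so keep a piece that way.

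6. Choosing muscle costs yield, and some extracts will be nearly empty. Collect enough for several extractions, which should compensate, and digest each for about 1.5 hours. Digest skin overnight.

7. Low yield also distorts purity readings. Below about 20 ng/µL, absorbance ratios alone cannot justify rejecting an extract.

8. This argument may not hold on every beach, and laboratories report mixed outcomes. Run both tissues on automated electrophoresis, then compare length, amount, and purity individually with the provider's specifications.

9. Microbes also contribute long DNA. Sequence the chosen extract shallowly to establish its dolphin fraction before buying the coverage needed for assignment.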